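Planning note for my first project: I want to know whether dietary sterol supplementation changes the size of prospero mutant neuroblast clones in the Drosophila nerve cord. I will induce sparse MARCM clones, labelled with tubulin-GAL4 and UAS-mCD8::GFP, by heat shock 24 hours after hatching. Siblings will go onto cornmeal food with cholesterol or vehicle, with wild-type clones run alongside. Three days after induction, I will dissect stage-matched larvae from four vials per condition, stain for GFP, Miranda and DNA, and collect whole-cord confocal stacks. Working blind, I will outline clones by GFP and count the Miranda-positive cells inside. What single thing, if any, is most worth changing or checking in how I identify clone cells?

We are using GFP to mark cells that have lost GAL80 through recombination, so let us ask whether a mutant cell could stay dark. Losing prospero changes cell identity, which would matter with a driver tied to differentiation, but tubulin-GAL4 is active in neuroblasts and their progeny alike. Inherited GAL80 can delay labelling, although three days of turnover and division should largely clear it. There is also no obvious reason for cholesterol to switch this driver off, and modest changes in brightness should not alter a cell count.

Could we instead include cells that do not belong? Membrane GFP can appear to outline an unlabelled neighbour, and normal neuroblasts also express Miranda. With confocal sections and a DNA stain, however, we can assign each nucleus to its own outline, and an occasional mistaken neighbour would contribute little to a mutant clone packed with Miranda-positive cells. Two touching clones could look like one large clone, but sparse induction makes this uncommon, and whole-cord stacks let us follow each boundary in three dimensions. Because the diets begin after heat shock, both groups should also start with similar clone frequencies.

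Miranda itself marks neuroblasts and is passed to their newly born daughters, so we should read our count as Miranda-positive cells per clone. That is a suitable measure here, since prospero mutant daughters largely retain a neuroblast-like state, and we are defining clone membership independently by GFP. Stage matching, parallel wild-type clones and blind scoring cover the main ways that diet or expectation could otherwise distort the comparison.

None of these routes to misidentification seems likely to create or conceal a sterol effect. We can go ahead with clone identification as planned.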